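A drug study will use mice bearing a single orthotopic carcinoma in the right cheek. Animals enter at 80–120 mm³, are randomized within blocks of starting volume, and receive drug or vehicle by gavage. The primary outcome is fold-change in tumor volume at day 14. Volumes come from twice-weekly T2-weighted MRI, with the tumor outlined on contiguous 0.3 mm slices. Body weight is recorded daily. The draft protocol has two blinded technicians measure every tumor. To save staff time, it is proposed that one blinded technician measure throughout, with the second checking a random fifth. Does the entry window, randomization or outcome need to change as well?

Handing the measurements to one technician makes that person's outlining habits the standard for the whole study. Readers can differ in where they draw a tumor's edge, but the same blinded reader will apply those habits to both arms. A consistent proportional overestimate also cancels in fold-change, because each mouse is compared with itself. Losing the average of two readings adds a little random error, which is likely to be small beside the differences in growth between animals. Habits could drift over time, but with both arms running together that should not favor either, and the second reader's random fifth already provides a view of it.

The tumors themselves are less uniform than a single volume suggests. Cheek tumors can grow inward, flatten or become lobed, and a drug might change their shape. That would matter with calipers and an ellipsoid formula, but outlining contiguous slices assumes no shape. A tumor of 80 to 120 mm³ is roughly 5 to 6 mm across and spans something like eighteen to twenty slices, so one ambiguous edge slice contributes little. Edema or necrosis could alter the T2 appearance in treated animals, but two readers would face the same images, so keeping both would not remove that limitation.

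Nor are the mice identical at entry, since the largest tumor can be half as big again as the smallest, and relative growth may slow with size. Blocking on starting volume already spreads that difference evenly across the arms. The lower limit also keeps the baseline large enough to be a stable denominator. Every animal has one tumor at the same site, so there is no mixing of locations or counting of related tumors as independent. Some mice may eat less as the cheek swells, but gavage makes dosing independent of appetite, and daily weights will reveal a decline.

None of these differences becomes a source of bias through the staffing change. Adopt the single blinded reader with the random second check, and leave the entry window, randomization and outcome as drafted.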